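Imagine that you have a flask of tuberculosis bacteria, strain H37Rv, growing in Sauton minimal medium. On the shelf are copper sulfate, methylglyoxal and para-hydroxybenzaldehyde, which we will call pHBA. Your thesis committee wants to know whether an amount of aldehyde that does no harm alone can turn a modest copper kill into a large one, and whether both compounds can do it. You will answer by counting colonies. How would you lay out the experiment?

Most of you will want to treat the two compounds identically, because that feels fair. Here it can give you the wrong answer. Methylglyoxal strongly increases killing when it goes in with the copper. pHBA increases killing when it goes in 24 hours before.

What if you swap them? We have practical experience to go on here, and no measured head-to-head test. Methylglyoxal given first leaves more survivors than copper does alone, and pHBA given with copper appears to blunt the kill. Whichever common schedule you pick, you could end up telling your committee that one of two real sensitizers protects the bacteria.

So let's build it properly. First, divide your flask among untreated tubes, copper-only tubes, tubes for each aldehyde alone, and the combinations. Allow for several copper concentrations, because the dose that kills partly in one run may kill too much or too little in the next.

Second, a day before copper, add pHBA to 1.2 millimolar in its combination tubes and its aldehyde-only control. The other tubes wait in the same incubator.

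Third, when the 24 hours are up, make a fresh dilution of methylglyoxal. Add a nontoxic dose to its combination tubes and its control, and add copper right then to every tube that should have it. Notice that all your copper exposures still begin together.

Fourth, incubate for 10 days at 37 degrees, dilute, and plate.

Finally, count. Check each aldehyde alone against the untreated tube to see that it was harmless. Then check each combination against the same concentration of copper alone. Fewer colonies means sensitization.

Your committee asked whether each compound can help copper kill, and the fair test gives each the conditions under which it works. Write two separate lines in your protocol, with pHBA going in the day before and methylglyoxal going in with the copper.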